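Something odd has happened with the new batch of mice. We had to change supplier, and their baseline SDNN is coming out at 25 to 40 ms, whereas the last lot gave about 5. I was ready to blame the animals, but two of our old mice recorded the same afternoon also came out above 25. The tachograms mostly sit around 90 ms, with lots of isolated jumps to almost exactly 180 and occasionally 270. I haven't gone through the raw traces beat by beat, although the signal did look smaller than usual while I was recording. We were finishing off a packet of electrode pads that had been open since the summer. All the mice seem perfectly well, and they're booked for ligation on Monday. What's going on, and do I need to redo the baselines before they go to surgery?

Your software is almost certainly missing beats. Intervals of 180 and 270 ms are two and three times your normal 90 ms, exactly what one or two skipped R waves produce. Dried-out pads probably shrank the signal below the detection threshold, which also explains the old mice. You only need new baselines if the files can't be rescued.

1. Open the raw trace at several long intervals. Unmarked QRS complexes at 90 ms spacing confirm missed detection. A true pause or block would have no QRS there, but is unlikely across both batches.

2. If the beats are clear, lower the threshold, rerun detection and check the marks by eye. SDNN should fall towards its usual value. Simply deleting long intervals is a poorer fix when there are many.

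3. Record one mouse with the old pads and then fresh ones. If the signal stays small, check the leads, paw contact and gain.

4. If beats are lost in noise, repeat the whole batch with fresh pads before Monday, at the usual time of day. I'd do that if in any doubt, since you can't get a baseline after ligation.

Once you have clean baselines, surgery can go ahead. Keep opened pads sealed and dated, and glance at each tachogram before returning the mouse to its cage.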